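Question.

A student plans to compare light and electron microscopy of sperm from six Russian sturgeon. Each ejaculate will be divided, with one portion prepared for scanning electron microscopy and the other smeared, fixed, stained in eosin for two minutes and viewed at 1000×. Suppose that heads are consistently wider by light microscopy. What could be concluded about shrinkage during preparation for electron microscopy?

Model answer. The comparison treats one processed specimen as though it were unaltered. When both preparations can change size, a gap between them doesn't show which has done so. Here the supposed standard may itself be enlarged, so the student could exaggerate any shrinkage, or report some where there is none.

Two minutes in eosin swells unfixed Russian sturgeon sperm heads, by an unknown mechanism, and fixing them first can't be assumed to prevent it. Diff-Quik does likewise despite fixation, and neither stain has a tested timing that preserves the head while showing the tail clearly.

The smears should instead be stained with Spermac, which displays both. They need 5 minutes of fixation, 15 minutes of drying at 37 °C, and 1 minute each in A, B and C, with washes after each. The dimensions should then lie close to the electron microscopy values.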